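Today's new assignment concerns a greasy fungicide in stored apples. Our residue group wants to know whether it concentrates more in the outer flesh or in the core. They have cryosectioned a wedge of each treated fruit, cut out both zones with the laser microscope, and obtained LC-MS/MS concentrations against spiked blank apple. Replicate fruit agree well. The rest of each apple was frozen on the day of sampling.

What would make these two sets of numbers comparable? Flesh and core would have to give up equal shares of their fungicide after sectioning and capture. I have no evidence of that. Agreement among apples shows precision, and a spike added at extraction misses anything lost earlier or still trapped in the tissue. I don't know whether apple suffers from this at all, so I will measure it before naming a winner.

My first task is to cut both zones by hand from the same fruit, matching the sampled positions, and assay them as ordinary homogenates. Next I divide each laser result by its homogenate partner. The geometric mean of those quotients gives me one recovery factor for flesh and another for core, each with an interval. A pooled factor would hide the very difference I am looking for.

Then I divide each laser value by its own factor, propagate the uncertainty and mark it as scaled. If the factors match, the original ratio stands, although both absolute residues could still be low.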